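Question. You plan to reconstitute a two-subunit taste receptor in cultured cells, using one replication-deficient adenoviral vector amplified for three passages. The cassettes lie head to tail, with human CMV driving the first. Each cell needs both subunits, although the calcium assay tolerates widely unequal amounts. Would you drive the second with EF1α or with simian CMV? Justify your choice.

Model answer. Mismatched promoter strength is the obvious concern, but the assay tolerates unequal expression.

The choice also determines whether a gene is flanked by homologous DNA. Homologous segments with the same orientation can recombine during propagation and delete the region between them. Local matches probably count for more than overall similarity, and any growth advantage enriches the shortened product.

With two CMV promoters, the first subunit's gene would be the casualty. Cells receiving only the second would not respond, and a real agonist could be scored as inactive.

I would choose EF1α, because it is unrelated to CMV. Simian CMV, at only about 61% identity to human CMV, can still recombine with it and almost abolish the intervening gene by passage three. I would also use distinct polyadenylation signals and, since each new construct needs verifying, digest purified vector DNA alongside its plasmid. The first subunit's fragment should be undiminished relative to the backbone bands.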